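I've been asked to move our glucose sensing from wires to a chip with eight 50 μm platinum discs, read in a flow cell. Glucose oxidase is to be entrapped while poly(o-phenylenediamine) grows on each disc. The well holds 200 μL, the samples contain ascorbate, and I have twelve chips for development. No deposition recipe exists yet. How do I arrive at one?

The layer has to act as both filter and enzyme holder, and one bath sets both properties. If I tune for filtering alone, I can drift toward weak baths that close the surface perfectly well but retain little protein. Less precipitation might be why, although that's conjecture.

On these discs, I could end up approving an almost inactive film and blaming the feeble current on their small area.

On wires, active loading can rise strongly with monomer concentration, and extra enzyme per monomer doesn't predict it. Sensitivity can differ about fiftyfold between 10 and 300 mM with similar ascorbate blocking, while at 300 mM, 1 mg/mL enzyme matches 5. But findings are mixed, and under flow the trend may even reverse, so I must establish the direction myself.

I'll begin at 300 mM with 1 mg/mL enzyme, depositing at +0.7 V versus calomel for 15 minutes, then step down to 100, 30 and 10 mM, using three chips each. I'll calibrate glucose in the actual flow cell and take whichever recipe gives the smallest ascorbate-to-glucose current ratio at our sample concentrations.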